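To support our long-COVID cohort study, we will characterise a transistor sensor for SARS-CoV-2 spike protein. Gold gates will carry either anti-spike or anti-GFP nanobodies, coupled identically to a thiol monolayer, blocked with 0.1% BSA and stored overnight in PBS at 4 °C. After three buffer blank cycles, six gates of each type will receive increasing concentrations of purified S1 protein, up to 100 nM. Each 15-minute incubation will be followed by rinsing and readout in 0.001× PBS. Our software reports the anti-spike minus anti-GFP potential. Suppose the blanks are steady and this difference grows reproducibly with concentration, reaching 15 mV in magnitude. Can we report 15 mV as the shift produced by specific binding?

The reported difference equals the specific shift only if everything else S1 does is the same on both gate types. Steady blanks make drift and rinsing artefacts unlikely, and identical coupling and storage remove most handling differences. Screening is no obstacle either, since the Debye length in 0.001× PBS is about 24 nm, enough to reach protein bound to a nanobody.

BSA reduces adsorption but also presents a charged protein surface to which S1 may stick, particularly at 100 nM. Equal adsorption on both gates would subtract out. The anti-GFP nanobody, however, is itself a protein with its own charge and exposed hydrophobic patches. Identical coupling chemistry does not give two different nanobodies the same density, surface charge or subsequent BSA coverage. The reference may therefore retain more or less S1 than the nonspecific sites on the sensing gate. The dilute readout buffer adds to this concern because it strengthens electrostatic interactions and makes adsorbed charge readily detectable.

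For illustration, shifts of 15 mV on anti-spike and zero on anti-GFP give the same output as 5 mV and −10 mV. Even an unresponsive anti-spike gate would yield a 15 mV difference if the reference alone moved that far. Buffer blanks cannot distinguish these cases because they contain no S1. Nor can concentration dependence or agreement among six gates, since nonspecific adsorption can also be reproducible and increase with concentration.

There is thus a real risk of assigning a reference response to specific binding, and for now 15 mV should be reported only as a differential signal. Each gate type should first be examined separately against the electrolyte reference electrode. If anti-GFP stays nearly flat while anti-spike carries the shift, the specific attribution is reasonable. If it moves appreciably, the attribution should wait for a test of how much anti-spike response disappears when S1 is preincubated with excess free anti-spike nanobody.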